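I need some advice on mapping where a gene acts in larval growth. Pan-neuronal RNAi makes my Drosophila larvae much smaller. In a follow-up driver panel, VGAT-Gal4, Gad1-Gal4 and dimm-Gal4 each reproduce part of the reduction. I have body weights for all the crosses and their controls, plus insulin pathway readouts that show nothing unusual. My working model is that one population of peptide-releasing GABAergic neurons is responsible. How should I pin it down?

Your panel could equally reflect two separate populations. In larvae, dimm-Gal4 and the usual VGAT-Gal4 both include the insulin-producing cells (IPCs), which control growth. Gad1-Gal4 omits them. Its pattern differs from that of VGAT-Gal4, and neither is wholly GABA-positive. Ordinary insulin readouts leave this possibility open, since IPCs seem to have other ways of altering size.

Begin by checking each driver's reporter against Ilp2 and GABA antibodies at the age when growth starts to lag. Add Ilp2-Gal4 to your panel, and keep male and female weights apart.

The decisive step is to remove IPCs from every driver that labels them by adding Ilp2-LexA and LexAop-Gal80. Measure knockdown and matched controls both with and without those transgenes. Restored size implicates IPCs, an intermediate size suggests multiple sites, and no improvement directs you elsewhere. Confirm reporter loss first, because protection may be incomplete in roughly a fifth of larvae.

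If Ilp2-Gal4 and Gad1-Gal4 each give partial effects, combine them. A stronger effect nearing the pan-neuronal one supports additive contributions. Reserve "GABAergic" for a subset established by intersection and GABA staining.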